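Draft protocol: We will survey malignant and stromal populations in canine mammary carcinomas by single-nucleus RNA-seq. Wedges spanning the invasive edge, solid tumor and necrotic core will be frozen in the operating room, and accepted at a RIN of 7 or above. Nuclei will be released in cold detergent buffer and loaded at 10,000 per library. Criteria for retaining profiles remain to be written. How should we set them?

Comments: Decay on the way from the clinic is the usual concern with veterinary specimens, but immediate freezing and the RIN requirement cover it.

The open step will judge very mixed material, probably with numbers inherited from healthy tissue. When a boundary is drawn around ordinary examples, its mistakes fall together on whichever real class is least ordinary. In mass spectrometry, a search restricted to nearly fully cut peptides overlooks the long ones left by rapid digestion, and its results give no hint that they exist.

The inherited number here would be 5% mitochondrial counts, and the class at risk comes from the core. In human anaplastic thyroid carcinoma, mitochondria-rich nuclear profiles can reflect death within the tumor and contain much of its malignant population. Whether these canine tumors behave alike needs checking. If they do, the survey would understate cancer cells and miss dying regions. Please add these steps.

1. Reserve sections beside each wedge.
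2. Correct ambient RNA, remove doublets, and start with floors of 500 UMIs and 300 genes.
3. Set a provisional mitochondrial ceiling of 50%, recording what 5%, 10% and 20% would exclude.
4. Subcluster mitochondria-rich nuclei and assess lineage, proliferation and inferred copy number.
5. Test for death in the tissue by cleaved caspase-3 staining of the reserved sections.
6. Tighten the ceiling if the signal tracks poor preparation. Otherwise keep supported populations, remove low-complexity clusters without a lineage, and report the survey with and without the mitochondria-rich nuclei.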